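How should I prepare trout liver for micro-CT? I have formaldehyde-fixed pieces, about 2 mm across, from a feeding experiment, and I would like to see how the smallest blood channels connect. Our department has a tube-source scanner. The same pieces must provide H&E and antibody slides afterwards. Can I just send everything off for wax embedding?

Embed just one for now. Unstained paraffin can reveal cells, but success varies between labs and liver may barely stand out from wax. Scan a slim core for many hours, apply drift correction and phase retrieval, and compare with its histology.

Should contrast disappoint, replace wax with air: take other fixed, unstained pieces through acetic acid, PBS, ultrapure water, ethanol, snap-freezing and lyophilisation. Scan dry, then rehydrate and embed for staining. Pieces may keep only two-thirds of their length, with architecture largely intact. Trout needs validation, so check structure and antibodies against conventionally processed tissue.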